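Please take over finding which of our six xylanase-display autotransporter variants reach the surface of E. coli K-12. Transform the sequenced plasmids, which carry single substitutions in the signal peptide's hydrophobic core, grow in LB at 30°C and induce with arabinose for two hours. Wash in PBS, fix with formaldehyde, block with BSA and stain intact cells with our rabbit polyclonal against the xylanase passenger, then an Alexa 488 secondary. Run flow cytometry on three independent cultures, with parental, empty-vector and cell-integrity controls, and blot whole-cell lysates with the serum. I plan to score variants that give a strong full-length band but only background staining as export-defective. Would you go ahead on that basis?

We need to ask how a variant could reach the surface, give a strong full-length band and still fail to stain. One route is shedding, since some autotransporters release their passengers and K-12 strains can carry the outer membrane protease OmpT. But shedding consumes the full-length protein, and all six variants share the parent's passenger and linker. If the parent stains well, selective shedding of a signal peptide variant is unlikely.

Another route is hidden epitopes. K-12 lacks the long O-antigen chains that could shield the passenger, and formaldehyde is unlikely to destroy every site a polyclonal recognises. The serum might prefer denatured xylanase, but the parental control tests recognition on fixed cells directly. Because the signal peptide is removed during export, any variant that arrives should present essentially the same protein as the parent.

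We could also be misled in the opposite direction. Rabbit serum may recognise E. coli surface components, and damaged cells may admit antibody to passenger trapped in the periplasm. The empty-vector and integrity controls address those two possibilities.

That leaves the meaning of the band. A substitution in the hydrophobic core can impair targeting or passage through Sec, leaving precursor inside the cell. That precursor may be only roughly two to five kilodaltons larger than the mature protein, so the two could run together. This does not undermine the scoring, because we only need the blot to show that the protein was made and persists. Flow cytometry supplies the location. A variant that is poorly made or rapidly degraded would give a weak band and fall outside your rule.

I would go ahead on that basis, with good confidence. Provided the controls behave, a strong band with background staining most likely means defective export under these induction conditions, without specifying which step has failed.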